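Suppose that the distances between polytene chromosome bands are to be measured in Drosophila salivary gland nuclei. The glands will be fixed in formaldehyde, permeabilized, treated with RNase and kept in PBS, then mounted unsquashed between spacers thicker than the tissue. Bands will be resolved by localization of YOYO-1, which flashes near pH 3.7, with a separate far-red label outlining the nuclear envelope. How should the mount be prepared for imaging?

Flattening under the coverslip is the familiar hazard with polytene material, and the spacers remove it. What remains is that the imaging method requires a large chemical change in the very object being measured. Crosslinked specimens are not necessarily rigid, so their size after such a change has to be verified, and may depend on how fast it was imposed.

The warning comes from fixed human nuclei, which give up some 40% of their volume within ten minutes of transfer to pH 3.6, even in nearly salt-free water. Because the mechanism is unknown, neither that amount nor the direction can be assumed for polytene nuclei. A similar contraction, if uniform, would shorten every length by about 16%, and the bands would be mapped too close together.

The sensible starting point is gradual acidification, which in human cells preserves dimensions much better and gives better localizations. Stain with about 12 nM YOYO-1, checking that an hour suffices to reach the center of these large nuclei. Wash, and seal in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Follow the pH in a duplicate mount, expecting to approach 3.7 over three to five hours. Take confocal stacks of the far-red envelope in the same nuclei at the start and the end. Closely matching volumes would rule out gross shrinkage, though not changes at the finest scale, and should be obtained before band distances are reported.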